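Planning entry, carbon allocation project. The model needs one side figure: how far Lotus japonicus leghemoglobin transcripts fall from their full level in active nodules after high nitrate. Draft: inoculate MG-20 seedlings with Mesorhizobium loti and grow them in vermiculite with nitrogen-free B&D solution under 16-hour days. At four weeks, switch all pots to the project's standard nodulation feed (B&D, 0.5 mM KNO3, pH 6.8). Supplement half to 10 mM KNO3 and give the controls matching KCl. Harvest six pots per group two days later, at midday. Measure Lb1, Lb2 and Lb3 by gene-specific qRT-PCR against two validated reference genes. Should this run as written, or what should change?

The draft yields a ratio of transcript abundance at 10 mM nitrate to abundance at 0.5 mM, both two days after a change of feed. The model needs the fall from the full level in active nodules. The question for a referee is whether the control still represents that level at harvest.

Most of the measurement is well protected. Gene-specific assays keep the three similar transcripts apart, and two validated references guard against a drifting denominator. A common midday harvest controls for daily rhythm and age, and KCl matches the added potassium and osmotic load. Four-week nodules should be mature, and six pots per group should resolve a substantial fall. Two days is a reasonable interval for a transcript response, before advanced senescence dominates the tissue.

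The control feed is less secure. A concentration of 0.5 mM is ordinarily compatible with good nodulation, but allowing nodules to form does not mean leaving leghemoglobin transcription untouched. These plants will have had no nitrate for four weeks, so the controls receive their first exposure just two days before sampling. Nitrate signalling operates at submillimolar concentrations, and transcripts can decline while nodules remain pink and healthy. If the controls dropped by half, for illustration, a true tenfold fall would be reported as fivefold, and nothing in the data would expose the error.

Consistency with the project's standard feed would justify that control if the model asked for a comparison with standard feeding. It asks for the full level, and preserving that baseline takes no additional pots.

Keep all pots on nitrogen-free B&D at four weeks, adding 10 mM KNO3 to the treated half and 10 mM KCl to the controls. Everything else should stand. I cannot say that 0.5 mM would definitely repress these genes, but the risk of understating the fall is credible and costs nothing to remove.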